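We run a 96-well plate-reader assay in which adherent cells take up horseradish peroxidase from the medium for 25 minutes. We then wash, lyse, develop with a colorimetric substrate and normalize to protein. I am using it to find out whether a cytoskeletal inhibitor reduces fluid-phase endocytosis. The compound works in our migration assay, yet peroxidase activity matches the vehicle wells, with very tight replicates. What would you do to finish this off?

Shorten the peroxidase exposure to about one minute, handling a few wells at a time and stopping each with ice-cold washes. A lysate contains only what entered and has not yet left. Some cells discharge over a third of internalized fluid in five minutes, and an actin drug can suppress that discharge along with entry. Tight replicates and an active compound do not exclude this cancellation.

Recover sensitivity by raising the peroxidase concentration or using a fluorogenic substrate, and subtract wells labeled on ice to account for surface binding. Include 3-, 5- and 10-minute exposures, with every well spending the same total time in inhibitor.

On another plate, load untreated cells for two hours, wash, and add marker-free medium containing inhibitor or vehicle. Assay both medium and lysate at closely spaced times through the first five minutes. Calculate k as the initial fraction released per minute.

Your line may have different timing, so verify early linearity and keep the pulse under 0.2/k. Reduced early uptake plus reduced release would show that the compound inhibits traffic in both directions.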